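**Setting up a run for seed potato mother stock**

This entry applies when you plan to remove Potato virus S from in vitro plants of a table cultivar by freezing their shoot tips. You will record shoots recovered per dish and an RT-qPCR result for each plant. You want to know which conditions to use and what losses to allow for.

**Likely problem:** Tips frozen after a normal PVS2 exposure grow into infected plants. Dropping to 5 minutes reduces recovery without removing the virus. Neither good nor poor regrowth demonstrates clearance.

**Preferred fix:** Culture the source shoots with 100 mg/L ribavirin for four weeks. Preculture their tips on sucrose, apply PVS2 for 60 minutes at 22°C, and freeze. Allow for 70–90% failing to regrow, with most of the remainder clean. Keep the freezing step, since ribavirin alone cleans only a fifth to half.

**Without antivirals:** Substitute two weeks of 40°C days lasting 16 hours and 28°C nights. About 10–25% of frozen tips regrow, and a fifth to two-thirds of these are clean.

**Without any pretreatment:** Freeze large batches after your normal time and after 135 minutes. The latter loses at least 95% of tips and yields perhaps one clean plant per 60 tips, an estimate with little evidence behind it. Expand it only if it alone produces clean plants.

**Release:** Test three months after treatment, grow negatives in the greenhouse for another three, and test again. Multiply only plants that pass twice.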